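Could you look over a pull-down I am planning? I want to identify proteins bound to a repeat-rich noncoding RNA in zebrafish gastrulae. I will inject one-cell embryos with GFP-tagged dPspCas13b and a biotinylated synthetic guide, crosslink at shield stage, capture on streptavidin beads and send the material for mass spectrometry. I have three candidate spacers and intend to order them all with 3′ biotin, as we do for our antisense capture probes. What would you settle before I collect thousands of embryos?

Settle the position of the biotin first. The 3′ end of a PspCas13b guide is the direct repeat, and Cy3 at that position can abolish RNA labeling in zebrafish embryos even though the same guide works with Cy3 on its 5′ spacer end. If the dye does this by changing the fold that the protein recognizes, biotin might do likewise. You could then capture plenty of guide with little target and wrongly blame the spacers. Biotin may prove harmless there, so let a small pilot decide.

1. Choose a working spacer. Order your three candidates with 2′-O-methyl 3′-phosphorothioate on the 5′ end, a design that works for imaging, and see which labels your RNA best.

2. Order that spacer in three forms. Your first candidate should have 5′ biotin and a native repeat. The others are your planned 3′ biotin design and an unmodified guide.

3. Inject all three at equal doses. Start with about 1 nL of 5.6 µM protein and 8.4 µM guide per one-cell embryo.

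4. Compare signal-to-noise in the GFP channel, and use single-molecule FISH to confirm that the spots are your noncoding RNA. If the unmodified guide labels it and a biotinylated version does not, suspect the tag before the spacer.

5. Do a small streptavidin capture from each group, since good labeling does not show that the beads can reach the biotin. Measure target recovery relative to input by RT-qPCR, together with an unrelated abundant RNA. The unmodified guide gives you the bead background.

6. Once you have picked a format, order a nontargeting guide with identical chemistry as the mass spectrometry control.

Hold the bulk 3′ order. Begin with 5′ biotin as the favorite, and commit the large embryo collection to the design that both labels and recovers your RNA.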